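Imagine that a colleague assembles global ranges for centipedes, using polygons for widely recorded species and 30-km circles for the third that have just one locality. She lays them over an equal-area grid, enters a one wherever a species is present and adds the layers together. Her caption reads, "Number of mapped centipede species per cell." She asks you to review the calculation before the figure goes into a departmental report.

Every species contributes exactly one to each cell it occupies, whatever the size of its range. Single-locality circles come to dominate a map when they are numerous and species are weighted by inverse range area, which gives tiny ranges enormous scores. That is when adding a constant to the area helps. Her calculation never divides by area, so a centipede known from one spot counts no more in a cell than one found across a continent. The sum matches the caption, and the figure can go into the report as drawn.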